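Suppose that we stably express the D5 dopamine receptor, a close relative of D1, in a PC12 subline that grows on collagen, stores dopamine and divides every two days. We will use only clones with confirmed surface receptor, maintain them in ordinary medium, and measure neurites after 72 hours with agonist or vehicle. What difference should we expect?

Poor receptor delivery is the obvious concern, but the surface check covers it. More troubling is that we are adding a stimulus whose equivalent the system makes. When that happens, the control is already partly treated. Tobacco cell extract, for instance, can put an unnatural amino acid into protein without the enzyme added for that job, probably by using its own enzymes.

Here, released dopamine could activate D5 in vehicle wells, so suspect a small difference, even with a good agonist.

PC12-derived cells expressing D1 do grow neurites unprompted, apparently through their own dopamine, and selection doesn't stop them. For D5, first test whether the antagonist SCH-23390 lowers the baseline. If so, grow and plate with an antagonist, starting with 10 µM haloperidol. Wash thoroughly the next day, then compare agonist with vehicle, keeping 10 µM reserpine in both to deplete dopamine.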